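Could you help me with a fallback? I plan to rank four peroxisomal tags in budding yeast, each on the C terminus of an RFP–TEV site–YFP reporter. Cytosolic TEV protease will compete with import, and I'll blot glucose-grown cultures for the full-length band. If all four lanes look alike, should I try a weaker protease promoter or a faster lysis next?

I'd change the readout. Yours counts whatever survives a reaction as having escaped it by crossing a membrane. But a carrier that accepts folded cargo can also accept an enzyme bound to it, and then the reaction carries on at the destination.

Peroxisomes import in this way, so TEV probably enters on your reporter and cuts molecules that have already arrived. Fast tags lose their credit, and even a tenfold difference can disappear. Neither of your adjustments can be relied on to restore it.

Look at where the RFP goes. Released before import, it stays in the cytosol, whereas released afterwards, it stays in the peroxisome. Image live cells by confocal microscopy, outline peroxisomes using YFP, and subtract background. Divide mean peroxisomal by mean cytosolic RFP brightness to get B. The imported fraction is then f = Bv/(Bv + 1 − v), where v, the peroxisomal share of cell volume, is about 0.0085. Rank the four tags by f at one protease level that leaves measurable RFP in both compartments.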